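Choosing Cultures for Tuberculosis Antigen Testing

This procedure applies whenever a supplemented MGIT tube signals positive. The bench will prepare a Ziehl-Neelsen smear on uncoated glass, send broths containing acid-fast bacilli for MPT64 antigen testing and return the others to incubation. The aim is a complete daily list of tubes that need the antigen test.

1. Dry and heat-fix the smear, but do not stop there. Heat alone misses roughly a third of positive cultures, delaying their antigen tests.
2. Expose it, uncovered and face up, to UV-C, which nearly abolishes those misses. Lamps differ, so begin with 10 minutes at about 3.5 mW/cm² in a crosslinker, or at least 4 hours under the cabinet's germicidal lamp.
3. Stain with normal containment, since cells may remain alive.
4. Select tubes for antigen testing from these irradiated smears.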